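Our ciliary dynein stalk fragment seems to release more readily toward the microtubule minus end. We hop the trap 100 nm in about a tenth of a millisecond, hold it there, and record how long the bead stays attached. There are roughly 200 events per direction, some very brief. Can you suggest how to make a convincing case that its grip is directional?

The usual next move is to collect more hops, trim the briefest events and refit the lifetimes. That assumes the survivors were unaffected by being loaded so suddenly. If the hop changes how the bond breaks, you will just measure a hop-induced asymmetry more precisely.

Instead, take the same preparation, leave the trap stationary, and move the stage steadily each way. For a weak binder, 225 nm/s at 0.025 pN/nm gives a suitable 5.6 pN/s. Count only bonds formed at zero load, with the bead recentered.

Get the true loading rate r(F) from slopes over the 200 ms preceding rupture. Multiply it by the rupture-force probability density and divide by the fraction surviving to F to obtain each direction's release rate. Bootstrap the uncertainties and apply a Kolmogorov–Smirnov test to the two force distributions. Confirm that a complete, nucleotide-free cytoplasmic dynein motor domain shows asymmetry in your hands.

Then superimpose hop and ramp rates for each direction. Report any mismatch as protocol dependence. The spike explanation is unproven and rests on one fragment, so probe it by lengthening the hop.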